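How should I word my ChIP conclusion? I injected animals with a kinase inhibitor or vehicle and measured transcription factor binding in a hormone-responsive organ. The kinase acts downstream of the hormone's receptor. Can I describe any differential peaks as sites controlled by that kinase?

You could be mislabeling hormone-driven peaks. An inhibitor can raise the upstream hormone enough to rival injecting it. For instance, YKL-05-099 can elevate parathyroid hormone and kidney enhancer phospho-CREB, whereas SK-124 can inhibit the same kinases and recruit CRTC2 without elevating either.

Findings vary between labs, so measure your regulating hormones from 30 minutes to 24 hours, including harvest. Then test a structurally unrelated inhibitor that engages the target without raising the upstream hormone. Shared peaks are probably on-target. Suspect those unique to the hormone-raising drug, and test them with receptor blockade.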